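Calcium imaging is meant to reveal how much neurons fire by how brightly they flash. In mouse hippocampal slices, however, cells that have switched on the gene Fos give less signal per spike, for unknown reasons. In a behaving animal, equal signals therefore probably conceal more firing in those cells.

Consensus land cover maps are used to describe habitat, but their scores also depend on whether the source maps agree. A low forest score may mean few trees or conflicting classifications. A species living in badly mapped country can thus seem to shun nearly every habitat.

The mechanisms are unrelated, but in each case a number with two determinants is read as though it had one.

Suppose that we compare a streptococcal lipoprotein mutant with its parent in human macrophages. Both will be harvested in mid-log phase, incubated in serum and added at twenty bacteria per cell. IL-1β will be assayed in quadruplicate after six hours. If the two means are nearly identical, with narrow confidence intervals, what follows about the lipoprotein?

Here too the total may combine a count with an effect per unit, and opposite changes can cancel. Ingested bacteria stand where spikes did, and induction per bacterium replaces signal per spike. Like map agreement, uptake is the contributor that nobody set out to study. If serum favours ingestion of the mutant, the added load could disguise weaker induction, and the lipoprotein would be wrongly judged irrelevant, however narrow the intervals.

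Equal multiplicity is no assurance of equal intracellular dose, so the question stays open. Measure each strain's uptake and IL-1β with and without opsonization, plating washed, lysed cells after 30 minutes of contact and an hour of antibiotics. These counts cannot serve as a simple calibration factor, because release need not depend on ingestion and opsonization can itself suppress it. Compare at matched loads, or apply cytochalasin D with both strains and verify the block. Extra intracellular mutant suggests a hidden contribution if matching exposes a deficit or blocking lowers release.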